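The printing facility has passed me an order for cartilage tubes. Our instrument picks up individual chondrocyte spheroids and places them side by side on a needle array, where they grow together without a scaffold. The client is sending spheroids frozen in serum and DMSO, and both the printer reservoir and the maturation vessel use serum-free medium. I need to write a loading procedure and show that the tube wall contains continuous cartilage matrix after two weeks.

With no scaffold, every connection in this tube depends on the outer cells of a spheroid. Those are the cells at risk if I empty a thawed vial into the reservoir. Losing the surrounding protein so quickly may kill them by oncotic shock, and they apparently remain stuck in the matrix. I could print accurately, record good overall viability, and still get a wall crossed by persistent bands short of glycosaminoglycan.

The transition therefore has to happen before loading. I will thaw at 37 °C and rinse each 1 mL in 10 mL of warm 90% serum medium lacking DMSO. With the cryoprotectant washed out, I can lower serum to 50% and then 10%, allowing five minutes at each. A warm serum-free wash comes last. The tubes will mature at 2% oxygen.

The mechanism is a hypothesis and the data are thin, so I will print small stepped, directly diluted and never-frozen pieces first. Confocal live/dead imaging before printing will separate thaw injury from needle injury, and Alcian blue at fourteen days will show whether the contacts filled in.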